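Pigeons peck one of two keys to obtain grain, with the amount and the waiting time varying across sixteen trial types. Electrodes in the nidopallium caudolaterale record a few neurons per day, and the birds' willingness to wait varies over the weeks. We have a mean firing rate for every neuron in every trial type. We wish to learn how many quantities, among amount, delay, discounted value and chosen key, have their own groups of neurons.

Suppose each neuron follows one variable: r = b + a·x + noise. Centring removes b, and scaling to unit length removes the magnitude of a. Responses therefore scatter around +x or −x on a sphere, so we add mirror images and apply spherical k-means, obtaining partition U. Category-free simulations test whether real clusters exist.

A candidate subset predicts partition V, by nearest signed variable. Their agreement is AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), with MI mutual information, E[MI] its chance expectation and H entropy.

Now, variables with correlation ρ lie arccos(ρ) apart, only about 26 degrees when ρ = 0.9. Changing patience moves discounted value between sessions, widening its cloud. Close, wide clouds can merge in U. Splitting them in V then adds entropy and chance agreement but little information, so a real variable can lower AMI.

The maximum thus tends to undercount. Obtain the count by regression, adding variables while each explains at least another 5% of responses, and maximise AMI at that size. No general correction factor is known, so measure the shortfall by simulating your own design.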